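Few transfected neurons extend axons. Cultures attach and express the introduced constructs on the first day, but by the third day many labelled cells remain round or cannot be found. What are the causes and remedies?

The likeliest cause is toxicity from the transfection or from overexpression, since cells that stay round and then vanish are usually dying. The quickest test is to plate untransfected, mock-transfected, GFP-only and construct-expressing cells from one preparation, photograph the same fields daily, and add a dead-cell dye on day two.

If only the test construct causes trouble, especially in the brightest cells, expression is probably too high. Try a half to a tenth of the DNA, topped up with empty vector, or use a weaker or inducible promoter. If it is a dominant-negative that is poorly tolerated over days, such as the Golgi-binding AKAP9 fragment in adult rat sensory neurons, keep it for early readouts and try fluorescently marked CRISPR knockout, confirming depletion by staining. If GFP-only cells also suffer while mock cells grow, lower the total DNA and use a fresh endotoxin-free preparation.

If mock-transfected cells fail too, delivery is damaging them. Shorten the digestion, triturate gently, try a milder electroporation programme, and move cells promptly into warm medium. Change the medium once they attach, after two to four hours. Lentivirus is a gentler fallback, but takes several days to express well, so you may need to replate to observe axon initiation.

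Poor growth even in untransfected wells points to the substrate or medium, particularly if live cells clump or shift when the dish is tapped. Coat with 0.1 mg/ml poly-D-lysine, rinse well, and add 10 µg/ml laminin that was thawed cold. Use fresh supplements and the appropriate trophic factor, such as 50 ng/ml NGF for embryonic sensory neurons. Plate extra cells to allow for transfection losses, and make only gentle half-changes thereafter.

When losses are confined to imaged dishes, suspect phototoxicity or evaporation. Use phase contrast every 15 minutes with only occasional fluorescence, and check humidity, temperature and CO2. Cells can also migrate or fade, so tile neighbouring fields and stain for GFP before calling them lost.

Finally, dim, viable neurons that stay round only with the test construct may be showing a real phenotype. Score survival and axon formation separately, and confirm with a non-binding mutant control or an independent perturbation.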